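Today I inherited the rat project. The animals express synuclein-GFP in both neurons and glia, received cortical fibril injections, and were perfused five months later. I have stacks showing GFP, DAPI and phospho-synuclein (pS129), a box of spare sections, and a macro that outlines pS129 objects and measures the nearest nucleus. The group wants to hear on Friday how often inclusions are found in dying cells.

If I just run the macro, I could make inclusions look more harmless than they are. It cannot see anything without pS129, and in synuclein-GFP mice that small minority often accompanies pyknosis. I don't know whether rats behave alike, so I need a count that can tell me.

I'll hide pS129 and outline intense, compact or flame-shaped GFP, with cutoffs taken from unseeded transgenic rats. If the fields were picked by pS129, I'll need new ones. After pairing inclusions with nuclei in 3D, I'll score pyknosis and pS129 in separate passes. Each rat's result is its pyknotic inclusion-bearing cells over all its inclusion-bearing cells, and splitting by pS129 will show what the macro would have missed.

Could the negatives be autofluorescent junk? I'll check spare sections with anti-GFP, plus ubiquitin for aggregation and TUNEL for death.

Five months is also late. Long-lived astrocytes may hold most inclusions by now, with affected neurons already gone. I'll stain adjacent sections for GFAP, NeuN and Iba1 and report each type, including unlabelled cells.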